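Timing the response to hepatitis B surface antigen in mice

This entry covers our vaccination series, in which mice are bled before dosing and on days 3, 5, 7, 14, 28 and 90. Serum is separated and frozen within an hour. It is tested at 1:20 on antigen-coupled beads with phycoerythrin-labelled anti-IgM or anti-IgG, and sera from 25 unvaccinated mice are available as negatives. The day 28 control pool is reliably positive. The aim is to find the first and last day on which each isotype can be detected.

Serum frozen within an hour still contains active complement. This probably attaches to bead-bound antibody and blocks the secondary, lowering signals roughly two- to tenfold. The strong day 28 pool can stay positive while weak early and late bleeds read negative, making the response look too short.

1. Split early, peak, late and negative sera, and heat one aliquot of each at 56°C for 30 minutes before diluting. This inactivates complement. Heat only once, since more may damage IgM.
2. Run both aliquots together at 1:20, 1:40, 1:80 and 1:160 for each isotype. Dilution alone can uncover abundant IgG, but scarce IgM may stay hidden until heated.
3. Divide heated by unheated median fluorescence. A ratio clearly above that of the negatives suggests interference, as does an unheated signal that rises with dilution.
4. Calculate the mean plus three standard deviations of the 25 negatives for each isotype, treatment and dilution. Heating can raise this cutoff by up to about half, so an unheated cutoff risks false positives.
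5. Choose the condition that best separates weak positives from negatives, starting with heated serum at 1:20. Apply it to every bleed so that days are comparable.
6. Confirm that heated signals fall steadily with dilution and that antigen-free beads stay near background, to guard against nonspecific binding.
7. To test the cause, add about 4 units of guinea pig complement per 240 µL of diluted heated serum. The signal should drop. Reheating should restore IgG, although IgM may not recover.
8. Report the first and last positive days, and call the remaining samples not detected under these conditions.

The supporting evidence is narrow, and other labs report mixed results. Let the paired run decide for this antigen, and omit heating if it fails to improve separation or damages the antibody.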